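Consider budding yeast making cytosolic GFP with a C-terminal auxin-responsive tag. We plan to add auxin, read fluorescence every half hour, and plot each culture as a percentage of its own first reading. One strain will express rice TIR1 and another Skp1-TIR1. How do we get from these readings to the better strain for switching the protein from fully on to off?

Each starting signal equals the untagged level, times the fraction surviving tagging, times the fraction surviving the receptor. Normalising to time zero hides both fractions. So also measure degron-free GFP (U) and tagged, receptor-free GFP (N). For an untreated receptor strain reading R, tag loss is 1 − N/U and leak is 1 − R/N. Plain TIR1 leaks about 30%; the fusion preserves GFP but depletes it in about three hours rather than two.

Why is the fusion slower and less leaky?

Nobody knows, even whether it simply yields less working receptor.

Since you need "fully on", choose the fusion if three hours is acceptable.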